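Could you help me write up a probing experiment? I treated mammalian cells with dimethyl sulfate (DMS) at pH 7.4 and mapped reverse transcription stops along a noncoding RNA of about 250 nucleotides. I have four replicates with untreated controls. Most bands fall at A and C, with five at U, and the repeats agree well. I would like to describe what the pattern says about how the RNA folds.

A quick write-up would delete those five U bands or call them unusual folding, when they may be pseudouridines, which seem to react more readily with DMS. Show them in your profile, but give the folding program only A and C values. Next, treat unprobed cellular RNA with the carbodiimide CMCT, followed by alkali, which leaves adducts on pseudouridine. Matching stops that require CMCT identify probable pseudouridines. Do check, because the evidence is slim and other groups' findings vary. Until then, write "possible pseudouridines, or uridines in an unusual local environment."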